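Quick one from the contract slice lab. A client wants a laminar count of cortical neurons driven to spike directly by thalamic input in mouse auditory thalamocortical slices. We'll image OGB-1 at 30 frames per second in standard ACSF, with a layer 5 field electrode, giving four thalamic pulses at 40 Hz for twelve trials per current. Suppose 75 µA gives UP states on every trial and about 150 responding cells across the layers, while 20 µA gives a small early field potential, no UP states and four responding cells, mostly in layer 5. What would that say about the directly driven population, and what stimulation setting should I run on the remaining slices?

A somatic OGB-1 transient indicates spiking but does not identify the input responsible. Each frame lasts about 33 ms and the pulses arrive 25 ms apart, whereas an extra synapse adds only a few milliseconds. Imaging latency therefore cannot separate direct from relayed responses.

At 75 µA, recurrent cortical activity during UP states could account for much of the 150-cell response. Reliability over twelve trials does not exclude this, because the UP states also occur every time. Nor does the laminar spread map thalamic input, since network activity crosses layers.

At 20 µA, the early field potential and absence of UP states make direct drive more plausible. However, four cells would be seen either if the directly driven population were tiny or if weak stimulation recruited too few converging axons to bring most recipients to threshold. The small field potential is consistent with the latter, and missed single spikes could lower the count further. The layer 5 bias could reflect excitability, chance or antidromic activation of corticothalamic cells, although low current makes the last less likely.

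Changing current thus alters both thalamic recruitment and cortical recurrence. An intermediate setting would only count cells firing below each slice's UP-state threshold. The separation requires keeping the input strong while suppressing recurrence. Glutamate blockade alone removes the wanted response too, whereas elevated divalent cations preferentially suppress polysynaptic firing, at the cost of raising spike threshold.

Neither count establishes the directly driven population: four probably underestimates it and 150 very probably overestimates it. Run 75 µA in high-divalent ACSF, about 4 mM calcium and 4 mM magnesium, counting reliable, stimulus-locked responders in trials without UP states. Finish with CNQX/APV and exclude persisting responders as nonsynaptic. Report a putatively direct count under raised spike threshold; confidence that it approximates the standard-ACSF population is only moderate.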